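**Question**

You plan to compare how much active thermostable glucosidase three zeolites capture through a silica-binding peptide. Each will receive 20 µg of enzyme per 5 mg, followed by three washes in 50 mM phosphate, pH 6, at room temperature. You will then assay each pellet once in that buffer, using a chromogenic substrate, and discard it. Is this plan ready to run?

**Model answer**

A noncovalently held layer is rinsed before being measured, which gives low readings wherever the rinse overcomes the attachment. Macrophages on the walls of embryonic brain cavities, for instance, come loose during preparation for staining and are undercounted.

For that to happen, the liquid must be able to break the hold. An eluent such as 1 M betaine does release this peptide from zeolite, and resisting it can require about 10% glutaraldehyde in a short, cold crosslinking step.

These particles are washed only in ordinary phosphate buffer, which the peptide withstands unaided. The washes remove uncaptured enzyme, as intended, and no pellet is reused. Run the plan as written, without crosslinking, and compare activity per milligram of zeolite.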